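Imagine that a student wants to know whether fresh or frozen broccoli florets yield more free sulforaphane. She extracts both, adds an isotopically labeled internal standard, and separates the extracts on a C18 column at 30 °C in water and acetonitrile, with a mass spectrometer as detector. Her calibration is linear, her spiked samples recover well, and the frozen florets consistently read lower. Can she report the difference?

You may remember that sulforaphane can decompose during the minutes it spends in a hot gas chromatography column. There, we hold the oven at 150 °C until it elutes and look for a broad hump of breakdown product just before its peak. But this student's separation takes place in liquid at 30 °C, so that heat exposure never occurs. She has no reason to alter her program. She should convert her area ratios to concentrations with the calibration line, compare the replicates as usual, and report the difference in free sulforaphane.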